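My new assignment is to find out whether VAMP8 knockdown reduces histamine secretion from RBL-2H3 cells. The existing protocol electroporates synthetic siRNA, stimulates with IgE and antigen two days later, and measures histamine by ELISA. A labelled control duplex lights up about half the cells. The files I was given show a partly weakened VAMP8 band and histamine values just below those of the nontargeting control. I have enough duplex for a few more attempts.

The duplex seems to reach only half the cells, while the ELISA collects histamine from all of them. Even perfect silencing in the recipients would look partial, and a more potent duplex would leave that ceiling in place.

I need to remove the cells that were missed. Since siRNA confers no resistance, I'll co-electroporate an empty plasmid carrying a mammalian neomycin-resistance cassette with both the targeting and control duplexes. After 24 hours in drug-free complete medium, both get 0.6 mg/ml G418 for 24 hours. That can enrich plasmid recipients to almost nine in ten, quickly enough for a transient knockdown.

I'll start with at least double the cells, rinse away the dead ones, and sensitize matched numbers of survivors. I'll report released histamine over total histamine, alongside unstimulated wells.

The evidence for this shortcut is narrow, and plasmid uptake only stands in for siRNA uptake. I'll therefore pilot enrichment with an EGFP resistance plasmid, blot for deeper VAMP8 depletion, and confirm that selected controls still respond to antigen.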